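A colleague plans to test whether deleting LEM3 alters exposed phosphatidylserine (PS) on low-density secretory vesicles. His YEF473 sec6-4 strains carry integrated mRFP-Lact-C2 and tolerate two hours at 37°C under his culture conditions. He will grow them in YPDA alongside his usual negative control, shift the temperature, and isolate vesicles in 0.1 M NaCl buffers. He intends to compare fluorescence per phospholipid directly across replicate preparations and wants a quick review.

The cultures will be grown in YPDA, and that makes the direct comparison reasonable. The concern with this assay arises when vesicles are isolated after growth in synthetic SD medium. Under those conditions, a PS-free cho1Δ preparation retains around two-thirds of the parent's fluorescence per phospholipid, so losing all exposed PS can pass for a modest defect.

His rich medium gives four to five times less background. In YPDA, cho1Δ vesicle fractions have no probe peak, and both cho1Δ and the binding-deficient Lact-C2-AAA probe read clearly below the parent. The ordinary interpretation of Lact-C2 fluorescence therefore applies. His strains tolerate the temperature shift, and his routine negative control is already part of the design, so I see no reason to add a correction or a second growth condition.

He should run the experiment as written and compare the strains directly. A reproducible decrease in fluorescence per phospholipid can be read as less exposed PS, and a reproducible increase as more.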